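A microbiologist would naturally assume that whatever antibacterial activity catalase removes from honey belongs to peroxide, which that enzyme destroys. But catalase can also weaken the action of methylglyoxal, another antibacterial ingredient, so peroxide gets too much credit.

Neuroscientists meet a similar difficulty. Blocking N-type calcium channels in a dendrite also quiets the potassium channels that they activate. The voltage spike widens, and calcium entry can actually rise. In both cases, subtraction books two processes to one target.

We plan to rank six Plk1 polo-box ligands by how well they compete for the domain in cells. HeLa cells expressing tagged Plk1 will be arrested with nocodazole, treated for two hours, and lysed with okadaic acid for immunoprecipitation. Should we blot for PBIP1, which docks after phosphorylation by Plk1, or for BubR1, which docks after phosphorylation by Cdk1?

Either blot counts everything lost under a blocker as competition. If the target also sustains another process that feeds the signal, that loss is counted too. Plk1 helps activate Cdk1, much as the calcium channel drives its potassium neighbour. Cdk1 adds to our signal, however, as methylglyoxal adds to honey's, so a weak competitor could look strong.

Choose PBIP1. BubR1 recovery can fall by a third to over half without competition, despite nocodazole and okadaic acid, probably because Cdk1 activity drops. Labs report mixed results, so check this in our cells.

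1. Divide slow-migrating, phosphorylated PBIP1 by precipitated bait, and express the ratio relative to vehicle.
2. Inspect that form in the input. If it declines, shorten treatment or lower the dose.
3. Make a compound-resistant bait, such as F559D for the pocket between W410 and F559. Verify in vitro that it binds phosphopeptide and resists each ligand.
4. Repeat with this bait, blotting for both partners. Any loss from fully resistant bait is indirect or off-target, so rank only ligands that leave its PBIP1 near the vehicle level.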